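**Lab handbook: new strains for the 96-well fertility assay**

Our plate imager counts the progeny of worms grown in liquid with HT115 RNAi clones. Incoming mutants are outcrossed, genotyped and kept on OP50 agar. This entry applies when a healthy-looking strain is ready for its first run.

1. Obtain an independent allele, because outcrossing can leave linked mutations behind.
2. Bleach it, wild type and several outcrossed lines, because as little as 1% OP50 can cover up a defect.
3. Compare growth and broods on OP50 and pure empty-vector HT115 plates. HT115 itself can expose severe background defects, such as RB2355's faulty copper importer, which would resemble RNAi sterility.
4. Admit only lines matching the independent allele on HT115, since disagreement suggests another mutation.
5. Log every outcome, because one known stock cannot establish how common this is.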